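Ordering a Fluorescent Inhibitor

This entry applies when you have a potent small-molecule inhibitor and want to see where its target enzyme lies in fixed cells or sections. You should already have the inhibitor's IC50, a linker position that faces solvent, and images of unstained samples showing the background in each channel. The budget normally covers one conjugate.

1. Choose the dye for binding before autofluorescence. Even on an exposed linker, it is part of the ligand and can change potency a hundredfold.
2. Start with Alexa488, because a sulfonated rhodamine conjugate can bind far better than one carrying the cyanine Alexa647.
3. Measure conjugate and parent IC50 together, with probe-only blanks, because the evidence for that preference is narrow and your inhibitor may differ.
4. Test in your actual fixed preparation, with and without unlabeled competitor. A probe that stains live overexpressing cells can fail after paraformaldehyde.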